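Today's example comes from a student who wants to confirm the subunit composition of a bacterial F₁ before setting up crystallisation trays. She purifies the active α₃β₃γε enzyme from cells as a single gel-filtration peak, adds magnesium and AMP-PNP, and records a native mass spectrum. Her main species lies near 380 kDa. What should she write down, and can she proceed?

You may remember that AMP-PNP can cause trouble when F₁ is being built from separate subunits. There, the largest product may have just two αβ pairs, even though ADP or ATPγS allows three. Laboratories disagree on how general that is, so anyone rebuilding an enzyme should check by comparing nucleotides against an ATP control.

But look at where her complex came from. The cells assembled it, and the third pair was in place before the analogue arrived. A difficulty in completing the ring gives us no reason to expect that AMP-PNP will dismantle a finished enzyme.

She therefore reads the spectrum in the ordinary way. She adds three α masses, three β masses, one γ and one ε, includes any tags, and allows for bound nucleotide and adducts. Three pairs at about 109 kDa, plus about 50 for γε, agree with her peak. A small companion lighter by one ε would be unsurprising, since that subunit detaches readily. She writes down α₃β₃γε and sets up her trays, with no nucleotide screen needed.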